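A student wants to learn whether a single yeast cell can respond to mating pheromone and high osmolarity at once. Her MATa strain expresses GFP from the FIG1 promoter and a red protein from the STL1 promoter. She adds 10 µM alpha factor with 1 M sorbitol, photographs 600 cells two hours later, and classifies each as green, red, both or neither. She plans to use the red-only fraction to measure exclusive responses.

Let d be the dead fraction, q the fraction of dead cells appearing red-only, and r that fraction among survivors. Each cell is dead or alive, so the observed fraction is

R = dq + (1 − d)r.

Under her treatment, d can approach one-third, making R large even when r is zero. Replacing sorbitol with 0.75 M KCl should shrink d roughly fivefold, although this may depend on strain. She should therefore use KCl, measure d under combined treatment with 0.01% methylene blue, and obtain r directly by scoring only cells judged alive independently of either reporter.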